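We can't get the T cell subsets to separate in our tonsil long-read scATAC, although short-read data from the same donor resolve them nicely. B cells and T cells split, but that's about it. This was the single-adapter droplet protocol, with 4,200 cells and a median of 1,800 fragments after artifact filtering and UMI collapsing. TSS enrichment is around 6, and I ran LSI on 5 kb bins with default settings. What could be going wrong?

Most likely you have too few informative fragments, since 1,800 per cell can separate lineages but is thin for T cell subsets. Count filtering losses by rejection reason. Valid reads often carry matching UMIs at both ends, probably because single-adapter strands fold back and copy their own tag, so restore these if your filter rejects them. Then deduplicate by cell barcode and both insertion sites, since droplet PCR can give one fragment several UMIs.

Next comes the analysis. At a TSS enrichment of 6, 5 kb bins admit considerable background. Count fragment ends in your short-read peaks, rerun LSI on T cells alone, and use roughly components 2 to 20, dropping any that track depth.

The library itself may also be weak, because long fragments tend to be less concentrated in open chromatin. To test this, downsample the short-read data to 1,800 fragments per cell, match the cell number, and analyze it identically. If the subsets merge, depth is enough to explain it, and more sequencing will help provided duplication is low. If they persist, compare the fraction of insertions in peaks, then relax size selection and remove dead cells in the next prep.

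If clustering still fails, transfer labels from the short-read data and pool confidently assigned cells by subset.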